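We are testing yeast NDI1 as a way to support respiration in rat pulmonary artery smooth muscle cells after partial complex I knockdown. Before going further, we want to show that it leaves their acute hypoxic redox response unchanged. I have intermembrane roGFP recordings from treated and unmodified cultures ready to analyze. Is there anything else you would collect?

Collect matrix roGFP recordings, since that is the side NDI1 faces. In mouse glomus cells, NDI1 converts a hypoxic decrease in matrix ROS into an increase while the intermembrane response looks normal. Remaining complex I does not prevent this. That evidence is limited and may not transfer to smooth muscle, so determine the direction yourself.

Image unmodified and knockdown cells, each with and without NDI1, through hypoxia and recovery. Compare background-corrected F400/F484 during hypoxia minus baseline. A reversible increase unique to NDI1 cultures means the response has changed, however well your existing traces match.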